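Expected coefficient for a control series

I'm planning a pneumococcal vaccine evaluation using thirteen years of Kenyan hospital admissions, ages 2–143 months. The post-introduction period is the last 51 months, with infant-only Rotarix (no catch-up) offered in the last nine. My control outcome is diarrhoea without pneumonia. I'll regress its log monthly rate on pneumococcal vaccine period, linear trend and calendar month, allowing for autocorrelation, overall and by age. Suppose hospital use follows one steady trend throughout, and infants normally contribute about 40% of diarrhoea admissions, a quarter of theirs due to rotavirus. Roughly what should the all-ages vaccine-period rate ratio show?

Pneumococcal vaccination should have essentially no effect on diarrhoea without pneumonia, and the linear term will absorb the steady change in hospital use. That leaves Rotarix, which does reduce your control outcome and falls entirely within the post-introduction period, so it is worth working out how far it could move the coefficient.

Infant rotavirus accounts for about 40% × 25% = 10% of diarrhoea admissions. Without catch-up, children vaccinated during those nine months will still be infants when the series ends. Even eliminating every infant rotavirus admission from the first day would therefore lower the all-ages rate by only about 10%, in just 9 of the 51 months. Averaged over the vaccine period on the log scale, that is roughly 2%.

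The real reduction will be smaller, because vaccinated cohorts accumulate gradually, coverage is incomplete and protection is partial. A drop of roughly 3–5% during those nine months is more plausible, which averages to less than 1% over the whole period. The fitted trend will also absorb much of a dip at the very end of the series, shrinking the step coefficient further. Indirect protection of older children is unlikely to add enough this early to change the picture.

A shift of that size will be lost in the ordinary variation of monthly admissions, for which the confidence interval will probably span at least several percent either way. Infants may show a visible dip in the final months, but the all-ages series remains a sound negative control as planned.

**Expect an all-ages vaccine-period rate ratio of about 1.0**, roughly 0.99–1.00 before sampling error, with a confidence interval that will most likely include 1.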